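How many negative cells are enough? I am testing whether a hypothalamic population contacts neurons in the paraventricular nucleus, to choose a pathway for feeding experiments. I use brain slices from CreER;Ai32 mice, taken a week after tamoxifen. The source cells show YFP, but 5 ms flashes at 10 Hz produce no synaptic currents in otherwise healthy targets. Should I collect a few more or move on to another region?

No number is enough until you show that the source cells fire. Your one-week interval is the leading suspect. Photocurrent from induced Ai32 can keep rising for weeks, probably because the protein is still accumulating, and visible YFP does not establish that there is enough.

1. Leave at least three weeks between tamoxifen and slicing. If you need young animals, induce sooner, such as at postnatal day 14 for five-week tissue. This change is likely to matter most.

2. Find the interval for your line. Record peak current in YFP cells at −70 mV with 500 ms illumination, plot it by days after dosing, and use a common interval across groups. The three-week advice rests on one juvenile-induced spinal line, so hypothalamus needs checking. Stronger light and homozygous reporters are unproven shortcuts, and a virus would need separate calibration.

3. Convert current to expected depolarization with ΔV ≈ I × R × (1 − exp(−t/τ)), where R is input resistance, t is flash length and τ is the membrane time constant. Suppose you have 15 pA, 1 GΩ, 5 ms and 40 ms. That yields under 2 mV, or a little more with slow channel closure.

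4. Test actual firing from rest at 0.1, 2 and 10 Hz, noting success rate and jitter under the light you map with. Do this however long you have waited. Among constitutively expressing spinal cells, Nts-Cre neurons in whole cord tend to drop spikes at 2 Hz, whereas calretinin and parvalbumin neurons in slices handle 10 Hz under other illumination. The cause has not been isolated.

5. Return to your targets with ten 5 ms flashes at 0.1 Hz, provided the source cells follow. Look for early responses with steady latency, then test them in tetrodotoxin plus 4-aminopyridine. Failure during fast trains does not rule out a direct synapse.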